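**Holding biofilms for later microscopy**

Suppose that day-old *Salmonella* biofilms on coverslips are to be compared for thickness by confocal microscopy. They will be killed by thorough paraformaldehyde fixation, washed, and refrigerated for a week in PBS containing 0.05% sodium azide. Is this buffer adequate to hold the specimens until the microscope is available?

These cells are fixed before they ever meet the storage buffer. Azide dose becomes a difficulty when a living, established *Salmonella* biofilm must be metabolically silenced, which takes about 6% for 2 hours and calls for removal and salt controls. A fixed specimen has no metabolism left to suppress. Here the azide only has to stop stray microbes from growing during the week, and 0.05% lies within the normal preservative range of 0.02–0.2%. Keep the coverslips cold and submerged in the buffer as described, and image them as planned.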